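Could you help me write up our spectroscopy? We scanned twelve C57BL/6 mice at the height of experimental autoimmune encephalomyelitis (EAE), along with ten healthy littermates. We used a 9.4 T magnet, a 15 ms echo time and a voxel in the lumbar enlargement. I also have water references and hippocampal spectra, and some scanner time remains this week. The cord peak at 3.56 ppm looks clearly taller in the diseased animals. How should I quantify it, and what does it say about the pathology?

A quick report of "increased myo-inositol, indicating gliosis" would probably name the wrong molecule and would claim pathology you have not measured. In healthy lumbar grey matter, glycine seems to be nearly twice as plentiful as myo-inositol and to dominate this peak. The signals lie about 15 Hz apart at your field, less than a typical cord linewidth, so height and area cannot distinguish them.

The essential change is to put glycine in your basis before fitting anything. Then work through these steps.

1. Check that the voxels sit consistently in grey matter, since tissue composition alters glycine content. Discard spectra with water linewidths above about 28 Hz. Your echo time is close enough to the recommended 14 ms.
2. Fit glycine and myo-inositol together in a full basis matched to your sequence. Extend the range to 4.2 ppm to capture myo-inositol's 4.06 ppm resonance.
3. Repeat the fit without glycine and compare residuals at 3.45–3.65 ppm. Including it should clearly help in cord and make little difference in hippocampus.
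4. Retain estimates with Cramér-Rao bounds up to about 15%, and state how many mice pass per group. Myo-inositol may be the one that mostly fails, in which case its change is undetermined.
5. Spend your remaining time on phantoms and a few scans at an echo time near 30 ms. Scalar coupling suppresses myo-inositol there, whereas glycine should weaken but persist.
6. Verify that creatine relative to water is stable before comparing ratios.

If glycine rises, describe altered amino acid metabolism accompanying neuroinflammation. Claim a myo-inositol increase only if its other resonances rise too. Gliosis does occur in EAE, but you would need evidence such as astrocyte and microglial staining to show it.

Support for this assignment is confined to one model and stage, so your own checks matter. Mention also that, without adjuvant-only controls, you cannot exclude an adjuvant effect.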